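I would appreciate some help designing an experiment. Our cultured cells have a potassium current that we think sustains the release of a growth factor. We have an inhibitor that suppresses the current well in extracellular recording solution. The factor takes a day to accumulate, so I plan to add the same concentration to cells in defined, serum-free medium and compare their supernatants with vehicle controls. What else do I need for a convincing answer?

Your dose was established in recording solution, but your cells will meet it in medium. Inhibitors can lose much of their effect there within minutes, even with little protein present, so you could miss a real role for the current. How widely this happens is poorly known, so check your own combination first.

Make a concentration series from your present dose to several tens of times above it. Prepare each in fresh saline, in medium incubated for 15 minutes, and in medium left with cells for the whole day. Apply them to voltage-clamped cells expressing the channel, including drug-free medium as a control. Percentage block is 100 × (1 − current with inhibitor / current without).

If your dose holds up, keep it. Otherwise, extend the secretion assay to one that blocks strongly after a day, and see whether release tracks block. At raised doses, confirm that a line with related channels but no target is unaffected. Also use a second inhibitor, correct for cell number, and measure another secreted product. Treat a null as inconclusive unless strong block in medium was verified.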